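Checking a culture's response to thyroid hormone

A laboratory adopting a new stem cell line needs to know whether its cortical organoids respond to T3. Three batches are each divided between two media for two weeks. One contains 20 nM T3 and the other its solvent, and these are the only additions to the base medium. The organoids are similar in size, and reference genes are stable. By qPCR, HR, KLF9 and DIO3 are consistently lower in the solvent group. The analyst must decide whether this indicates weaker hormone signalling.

Normalise each target to the reference genes and compare the groups within each batch. Subtract the T3 group's ΔCt from the solvent group's ΔCt, then calculate relative expression as 2^(−ΔΔCt). Values consistently below one support weaker signalling without added T3.

Transcript direction becomes unreliable when it is used to judge chronic MCT8 or deiodinase inhibitor treatment, since either can raise these genes above T3 alone. That question requires measuring T3 loss from the medium. These cultures differ only in hormone supply, so the ordinary reading holds. Report the line as T3-responsive.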